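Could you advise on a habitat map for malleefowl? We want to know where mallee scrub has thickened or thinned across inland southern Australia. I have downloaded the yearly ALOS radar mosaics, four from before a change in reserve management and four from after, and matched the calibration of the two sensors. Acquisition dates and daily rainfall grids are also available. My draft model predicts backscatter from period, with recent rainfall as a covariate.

Rainfall may explain little of the striping between satellite paths, probably partly because the provider has already adjusted the mosaics. Leftover stripes would pass for habitat change.

Instead, map annual percentage change for every before–after pairing. In overlapping windows several paths wide, group pixels by days between acquisitions. Flag groups whose quartiles, or share of wooded pixels above the all-pair median, lie outside the local 10th–90th percentiles. Discard areas from a pairing when most windows flag them, then weight each year by its remaining pairings when averaging each period. Check that seams fade while known clearings persist.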